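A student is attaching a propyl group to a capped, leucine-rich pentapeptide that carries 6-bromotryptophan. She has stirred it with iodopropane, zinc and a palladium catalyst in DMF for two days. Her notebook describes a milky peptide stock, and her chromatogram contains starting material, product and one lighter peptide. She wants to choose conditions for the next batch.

The milky stock signals undissolved peptide. Coupling needs dissolved bromide, so poor solubility slows it, while bromine can still be replaced by hydrogen, giving a peptide 78 Da below the bromine-79 precursor. DMSO restores solubility, but neat DMSO couples less well than a mixture, possibly through metal coordination. It follows that DMSO should be the minority solvent. Start with anhydrous 3:2 DMF/DMSO and check dissolution. These proportions are only lightly tested, so also try 3:1, integrating all three peaks at 220 nm and choosing the mixture that gives more product.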